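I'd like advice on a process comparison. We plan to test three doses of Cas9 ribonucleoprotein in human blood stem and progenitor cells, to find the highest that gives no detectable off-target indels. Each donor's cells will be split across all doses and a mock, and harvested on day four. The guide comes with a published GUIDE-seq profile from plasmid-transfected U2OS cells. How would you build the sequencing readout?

Donor variation often confounds dose comparisons, but splitting each donor across the arms takes care of it.

I'd think more about the fact that your prior information was gathered in another setting. Indicators chosen under one set of conditions needn't be the first to respond under another, and a limit set by watching the wrong ones comes out too generous.

If the published sites were your only indicators, they might stay silent at every dose while other loci accumulated indels. You would then approve too high a dose. Tagging can miss scarce breaks, and the most susceptible sites may differ between U2OS and progenitors, possibly because of chromatin, repair or delivery. How commonly that occurs is unknown.

Build the readout from the published hits plus computational predictions, because the edited sites may appear only among the latter. Use COSMID or similar, starting at up to three mismatches in the 19 PAM-proximal bases, and expect dozens of amplicons. Deep-sequence the full set in your progenitors at each dose, judge every locus against its own mock, and confirm slight increases in independent donors before fixing the dose.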